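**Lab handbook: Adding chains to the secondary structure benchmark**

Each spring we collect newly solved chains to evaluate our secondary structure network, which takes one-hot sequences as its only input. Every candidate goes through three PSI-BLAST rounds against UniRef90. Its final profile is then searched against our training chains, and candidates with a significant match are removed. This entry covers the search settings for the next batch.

1. Confirm where the profiles go. As network inputs, raw scores stacked from rounds 1 and 2 can beat later profiles, probably because distant relatives blur local structure. Evidence is mixed, so that use needs its own validation comparison. Our profiles never enter the network.
2. Run the usual three rounds and keep the final profile, because this screen exists to detect distant relatives.
3. Remove matching candidates, since homology to training chains can inflate accuracy. Inspect borderline alignments, because iterated searches can pick up unrelated sequences.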